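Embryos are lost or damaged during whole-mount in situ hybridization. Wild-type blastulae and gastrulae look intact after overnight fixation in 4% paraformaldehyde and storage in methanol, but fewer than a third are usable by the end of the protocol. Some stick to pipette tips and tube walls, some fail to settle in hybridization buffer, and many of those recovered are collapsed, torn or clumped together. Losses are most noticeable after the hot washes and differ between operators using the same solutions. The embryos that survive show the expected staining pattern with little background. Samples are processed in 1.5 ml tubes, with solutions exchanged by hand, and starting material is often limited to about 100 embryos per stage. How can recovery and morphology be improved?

The losses are most likely mechanical, given the variation between operators. The best fix is to process embryos in small baskets with nylon mesh well below their diameter (about 40 µm for sea urchins), moving these between wells of a 24-well plate. Embryos then never need to settle or be pipetted until mounting. Seal the plate during hot steps.

If staying with tubes, use low-retention plastic and wide-bore tips rinsed in buffer containing Tween. Include 0.1% Tween-20 in all washes, especially hot, low-salt ones. Embryos sink slowly in hybridization buffer, so dilute it with an equal volume of warm wash before removal and allow 10 minutes in the heat block, or spin at about 100 g for a minute. Leave 50 to 100 µl behind, and collect discarded washes in a dish to rescue strays.

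Collapse usually reflects abrupt solution changes. Rehydrate through 75%, 50% and 25% methanol, step gradually into and out of hybridization buffer, and prewarm the hot washes. If tearing persists, halve or omit any proteinase K and postfix for 20 minutes in 4% paraformaldehyde, adding 0.1% glutaraldehyde for chromogenic detection.

Before risking scarce samples, have two operators compare baskets and tubes using 50 spare embryos each. Counting after rehydration, hybridization and the hot washes will locate any remaining losses.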